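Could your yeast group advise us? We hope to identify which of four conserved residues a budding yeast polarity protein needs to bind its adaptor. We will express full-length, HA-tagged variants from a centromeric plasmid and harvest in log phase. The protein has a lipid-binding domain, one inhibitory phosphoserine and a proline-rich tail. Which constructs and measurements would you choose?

Gladly. Each variant is meant to remove one contact while leaving everything else working. Cellular functions are seldom so separate, and any collateral damage gets counted towards the function you were aiming at. Think of deleting the adhesion gene FLO11 to learn what smooth colony shape does to gene expression. Far more genes respond than smoothness explains, possibly because the protein also signals.

Your variants might likewise disturb the protein's off switch, and you would then list too many residues as essential. We can't say that yours will, but substitutions can eliminate binding by boosting inhibitory phosphorylation elsewhere in the chain. Human GEF-H1 S399A loses IKKε this way, through S886.

We would use co-immunoprecipitation with ten constructs: wild type and four alanine mutants, then those five again with alanine at the inhibitory serine. Probe for bait, adaptor and the phosphorylated site, with the inhibitory-site mutant as the antibody's negative control. Normalise to bait and compare each variant with its own background. Extra phosphorylation plus rescue points to regulation, and partial rescue leaves both roles open. Propose a contact only where binding fails on both backgrounds and folding is sound.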